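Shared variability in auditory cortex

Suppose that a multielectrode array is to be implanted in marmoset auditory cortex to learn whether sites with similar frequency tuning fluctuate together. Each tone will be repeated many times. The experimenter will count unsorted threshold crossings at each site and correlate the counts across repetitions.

Whiten the continuous voltages across channels before detecting anything. Decompose the covariance of the high-passed background as EΛEᵀ, regularize tiny eigenvalues, multiply the voltages by EΛ^(−1/2)Eᵀ, and threshold at 6σ.

On Utah arrays in macaque V1, thresholding unwhitened channels yields many crossings coincident within ±0.5 ms and higher correlations. Whitening largely removes those coincidences. Whether marmoset recordings share the problem is unproven, so check coincidence counts against spike times jittered by a few milliseconds. Take whitened detection as the starting point for the tone analysis.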